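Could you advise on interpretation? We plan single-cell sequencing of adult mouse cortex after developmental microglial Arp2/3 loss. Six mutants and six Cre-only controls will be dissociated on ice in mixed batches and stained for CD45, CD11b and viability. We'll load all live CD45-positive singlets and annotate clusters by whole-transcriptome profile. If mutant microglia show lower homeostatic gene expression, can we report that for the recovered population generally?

Dissociation stress is the usual objection, but cold processing in mixed batches makes it an unlikely explanation.

More relevant is that you're collecting disturbed cells by a surface label, since cells that lose their label go uncounted. Cells dying from a fluorescent reporter virus, for example, go dark and get scored as uninfected.

For that bias to arise, inclusion must depend on the signal that fades. After developmental Arp2/3 loss, reactive microglia can stay CD45-low while splitting into CD11b-high and CD11b-low groups, so a CD11b-high sort would discard the most altered cells and understate the change. Your CD11b stain, however, selects nothing. Both groups are CD45-positive and both reach the sequencer. Run the sort as planned, compare expression with each mouse as a replicate, and report a consistent decrease as applying to the recovered microglia overall.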